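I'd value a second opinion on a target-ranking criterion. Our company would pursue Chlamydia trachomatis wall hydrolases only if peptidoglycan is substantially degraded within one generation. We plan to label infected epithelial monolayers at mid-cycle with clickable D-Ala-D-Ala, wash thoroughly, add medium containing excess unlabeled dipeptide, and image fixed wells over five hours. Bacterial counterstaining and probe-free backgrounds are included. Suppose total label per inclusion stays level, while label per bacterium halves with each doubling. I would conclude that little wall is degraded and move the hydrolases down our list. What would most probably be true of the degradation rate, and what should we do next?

You care about bonds being cut, but the microscope records whether the tag remains in the inclusion. Level total signal with halving per cell would ordinarily suggest stable wall shared among daughters. Background is covered by your probe-free wells, and continued uptake of leftover probe should be small after washing and adding competitor.

What remains is the assumption that cutting the wall makes the tag leave, and in Chlamydia I doubt that. It has no conventional sacculus to hand down. Its detectable peptidoglycan is a narrow, transient ring that expands and constricts with division, which is hard to reconcile with material staying intact across generations. It also benefits from keeping fragments away from host NOD sensors. If it recovers those fragments and builds them into the next ring, rapid degradation would give exactly your result.

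Would the chase prevent that? Unlabeled dipeptide competes at the MurF step, so a tag returning within a larger fragment could bypass it. I can't be sure your tag survives such a route, but none of your controls excludes it. Soluble fragments merely trapped in the inclusion worry me less, since many should wash out after permeabilization.

So I think substantial degradation within a generation, masked by reuse, is more likely than a stable wall, although these images could not establish the rate. Keep the hydrolases at their present rank. Next, repeat the chase with reincorporation blocked at lipid precursor synthesis, using a MraY inhibitor at a dose you confirm stops fresh probe incorporation in infected cells, and measure ring-associated signal. D-cycloserine would be unsuitable because it acts upstream of the suspected return route. Signal loss under the block would support degradation with recycling, whereas persistence would be less decisive, since halting synthesis may also stall hydrolysis.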